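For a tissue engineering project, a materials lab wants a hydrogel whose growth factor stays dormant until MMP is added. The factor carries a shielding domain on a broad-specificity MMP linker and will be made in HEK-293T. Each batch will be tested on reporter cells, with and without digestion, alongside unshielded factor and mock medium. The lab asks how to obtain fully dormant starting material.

**1. Where might the shield first come off?**

It may be lost in the production flask. HEK-293T supplies its own MMP-2, -11, -15, -16 and -17, enough to switch on nearly all of a susceptible construct. Adding marimastat helps, but residual activity should be expected.

**2. Which production system suits the goal?**

Choose a line with all five genes disrupted, since this can abolish the background that an inhibitor leaves. Deliver Cas9 and three guides per gene by electroporation, isolate single cells, and sequence each target. Keep a clone whose yield of unshielded factor matches the parent's. The reporter cells need the knockouts as well, or they may cut the linker during testing.

**3. What must a batch show before entering the gel?**

After correction for expression, (undigested − mock)/(unshielded − mock) should be as low as for a control carrying an equal-length 3C protease linker. Digestion should recover approximately full activity. Test every new design, because the approach has little evidence behind it and has not worked uniformly across labs.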